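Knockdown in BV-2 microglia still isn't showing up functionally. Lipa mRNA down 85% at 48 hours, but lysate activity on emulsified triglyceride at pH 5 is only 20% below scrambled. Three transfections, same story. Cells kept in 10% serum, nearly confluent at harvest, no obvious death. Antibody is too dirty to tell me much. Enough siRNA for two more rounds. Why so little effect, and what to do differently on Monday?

My best bet is that LAL protein is outlasting its mRNA, since lysosomal enzymes can persist for days. A close second is that other lipases supply much of your signal at pH 5, especially if you emulsify with phosphatidylcholine (PC) alone, because LAL needs negatively charged lipid for full activity. You can separate these without using any siRNA.

First, assay leftover scrambled and knockdown lysates, or fresh untransfected cells, at pH 4 and 5. If you use PC alone, run PC and phosphatidylinositol at 3:1 molar alongside to see whether it matters in BV-2, and switch if it widens the gap or raises inhibitor-sensitive activity. Preincubate for 15 minutes with vehicle or Lalistat 2 at 1 and 10 µM, bearing in mind that the higher dose is less selective.

- If most activity is inhibited, including in the knockdown, you're measuring LAL and need a longer knockdown.
- If most activity at pH 5 survives in either lysate, background is masking the effect. Move to pH 4 to 4.5 and report the inhibitor-sensitive portion separately from the remainder. You may find the knockdown has already worked.
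- If scrambled cells show little sensitive activity at either pH, even with anionic lipid, use 4-MU palmitate with cardiolipin.

On Monday, transfect as before, but plan harvests at 72, 96 and 120 hours with matched scrambled controls. Seed more sparsely or split the next day, and keep the cells below about 80% confluence, because division helps dilute existing enzyme. BV-2 cells also dilute siRNA quickly, so retransfect half the wells at 48 to 72 hours and check mRNA at each harvest. Use smaller wells so that this costs only one round. Keep your usual serum, but wash well with PBS before lysis and use a protein amount within the assay's linear range.

Save the last round for repeating the best condition, and skip the antibody, as inhibitor-sensitive activity tells you more. If that activity stays high at 120 hours despite low mRNA, move to stable shRNA or CRISPR. For a quicker functional answer, treat cells with about 0.1 to 1 µM Lalistat 2, as higher doses also inhibit neutral lipases.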